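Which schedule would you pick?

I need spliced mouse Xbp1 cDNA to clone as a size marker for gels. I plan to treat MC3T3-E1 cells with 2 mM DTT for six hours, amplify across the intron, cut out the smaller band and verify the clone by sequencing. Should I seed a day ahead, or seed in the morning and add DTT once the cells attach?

The second schedule stresses cells that have just been handled, and handling can evoke responses that get mistaken for resting behaviour or drug effects. It will probably contribute here. Passaging MC3T3-E1 cells, even without trypsin, induces Xbp1 splicing as they spread, with a peak near six hours and recovery by 24. Anyone measuring a baseline or a fold induction should seed a day early.

For that to mislead you, though, your answer must depend on how much splicing occurred or what caused it. You only want the product. IRE1 removes the same 26 nucleotides whichever stimulus activates it, so your marker will be identical. Seed in the morning, add DTT after attachment, harvest six hours later and clone the smaller band.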